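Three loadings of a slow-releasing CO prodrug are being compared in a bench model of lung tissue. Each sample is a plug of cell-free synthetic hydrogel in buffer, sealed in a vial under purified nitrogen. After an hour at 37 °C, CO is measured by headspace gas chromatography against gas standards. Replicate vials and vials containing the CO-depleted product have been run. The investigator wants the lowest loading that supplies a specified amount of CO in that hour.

Write a reading as Y = B + R − L + e, where B is the CO already present, R is the amount released, L is the amount lost and e is analytical error. Subtracting the control mean estimates R − L. With n independent samples per group and similar scatter, its variance is approximately 2(σB² + σe²)/n.

In an animal, heme breakdown and binding make B large and variable, while exhalation keeps R − L small. An effective dose can then leave tissue CO apparently unchanged, so selection must rest on biological response and tolerability.

These plugs, however, are synthetic and cell-free. They have no endogenous pool, so B and its variance are essentially zero, and sealing makes L negligible. The expression reduces to Y = R + e, which measures exactly what was requested.

Proceed with the ordinary analysis. Convert peak areas to CO per vial using the standards and headspace volume, allowing for the small dissolved fraction. Subtract the depleted-product blank, calculate each mean and confidence interval, and choose the lowest loading that reliably reaches the specified amount.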